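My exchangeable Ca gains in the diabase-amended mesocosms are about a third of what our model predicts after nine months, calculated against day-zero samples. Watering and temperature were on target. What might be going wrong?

My best bet is that the model overpredicts, since a threefold gap is ordinary when laboratory rates are applied to soil. But exchangeable Ca is only part of what dissolves, so check the budget before changing the rate.

Calculate the gain against unamended mesocosms at nine months, if you have them, because the soil's own Ca may have fallen since day zero. Check also whether day zero was before or after amendment. Ammonium acetate dissolves calcite and probably strips freshly crushed surfaces, even on washed rock. That contribution can fade with weathering, so subtracting an amended baseline can understate the gain, while an unamended comparison may count Ca still in the rock. Extracting archived soil with and without fresh diabase, in the same batch as your final samples, will show within a couple of days whether the effect is big enough to matter. If so, report the gain both ways.

Next, add Ca exported in drainage and taken up by any plants, and sample below the amended layer. If pH is above about 7, measure carbonate too. Express everything per mesocosm, using dry soil mass.

If those pools close the gap, the model's partitioning needs fixing. Otherwise, rerun it with measured pH, actual grain sizes and Ca assigned to the right minerals. Using BET area or assuming fully wetted grains often overstates dissolution, and Ca in augite or actinolite may be released slowly. A matching shortfall in the Na budget would support slow plagioclase dissolution, in which case fit an effective surface area and test it against your next sampling.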